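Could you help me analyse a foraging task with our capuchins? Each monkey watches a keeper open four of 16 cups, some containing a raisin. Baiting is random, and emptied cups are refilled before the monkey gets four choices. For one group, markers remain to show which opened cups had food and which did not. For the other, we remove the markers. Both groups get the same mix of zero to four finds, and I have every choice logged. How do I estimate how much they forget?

Start by establishing what each animal is doing. Some well-practised human adults respond to a hidden demonstration by retracing all of it, failures too. That takes accurate location memory, but looks like forgetting once averaged. The evidence is narrow and may not extend to capuchins, so check your logs.

1. Tally skipped food cups (M) and revisited empty cups (F) separately for each monkey.

2. Call a monkey a copier if it matches all four cups on at least half the trials containing a failure. Call it an avoider if it shuns all four on at least half the trials containing a find. Vary these thresholds and compare groups.

3. Check against luck. Remembering two finds and guessing the other two cups gives an exact match only once in 91 trials.

4. Plot errors against the keeper's success. Copying errors vanish after four finds, whereas forgetting still causes omissions.

5. Compare expected raisins lost, (1−p)M + pF, with and without copiers, where p is an unopened cup's chance of holding food. This split is descriptive, because removing markers may create copiers. If they carry the gap, do not report it as an amount forgotten.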